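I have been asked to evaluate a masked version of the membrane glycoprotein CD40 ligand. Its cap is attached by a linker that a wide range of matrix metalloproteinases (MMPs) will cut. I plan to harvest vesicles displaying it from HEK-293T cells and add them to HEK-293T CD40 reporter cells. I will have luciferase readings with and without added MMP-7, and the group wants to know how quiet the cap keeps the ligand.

A reading with no added enzyme still includes whatever MMPs the cells supply. HEK-293T supplies enough to activate such a protein almost completely, so I could end up rejecting a sound cap. Labs get differing results here, which means I need a number for our own cells.

I will test equal amounts of my construct, uncapped ligand and a version with a length-matched 3C protease linker, plus mock vesicles. Leak is (undigested − mock)/(uncapped − mock). MMP-7 digestion must bring activity back, or I may simply have a dead protein. I will also tag the cap and blot for both tag and ligand, before and after digestion. Precut ligand would implicate the producers, and intact ligand the reporters.

Low leak means I keep our cells. Leak from both linkers means I redesign the cap. If only the MMP linker leaks, I will titrate marimastat through both stages, removing it before digestion. Should that leave too much, I will produce and assay in cells lacking MMP-2, -11, -15, -16 and -17.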